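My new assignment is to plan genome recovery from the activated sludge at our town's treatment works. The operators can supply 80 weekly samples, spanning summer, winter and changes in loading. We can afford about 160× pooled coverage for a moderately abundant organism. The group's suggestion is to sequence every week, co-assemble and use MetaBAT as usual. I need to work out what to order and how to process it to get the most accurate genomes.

The split matters most. Eighty libraries leave me 2× apiece, and in simulated communities MetaBAT, like CONCOCT and MaxBin, gets worse as the same reads are parcelled out more thinly. Sixteen contrasting weeks would give it 10× each. I must map those weeks individually after co-assembly, since pooled coverage discards the variation that binning uses.

To keep every week, I'd want MetaGen, a multinomial mixture of raw counts. It gets better with finer splitting, and my best bet is that longer profiles make species easier to tell apart. I would fit it this way.

1. I count x_ij, the reads on contig i from week j.
2. I seed K bins by hierarchical clustering, with cosine distance, of the 10–30% of contigs holding the most reads.
3. I compute memberships q_ik ∝ π_k ∏_j a_kj^x_ij, normalized over bins.
4. I update bin weights π_k ∝ Σ_i q_ik and weekly proportions a_kj ∝ Σ_i q_ik x_ij, normalizing over bins and weeks respectively.
5. I repeat steps 3 and 4 to convergence and put each contig in its likeliest bin.
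6. I try a range of K and keep the lowest BIC = −2 log L + K(P+1) log N, with likelihood L, P samples and N contigs.

Strains will separate only partly, and organisms that rise and fall in proportion may share a bin.

Different labs get different answers here, so I need my own test before spending anything. I'll simulate a sludge-like community with realistic weekly variation, dividing 160× among 5, 10, 20, 40 and 80 samples under three seeds. Then I'll compare both programs on precision, recall and adjusted Rand index.

I'll pencil in 16 contrasting weeks for MetaBAT, and change the order to all 80 with MetaGen if that combination scores higher.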